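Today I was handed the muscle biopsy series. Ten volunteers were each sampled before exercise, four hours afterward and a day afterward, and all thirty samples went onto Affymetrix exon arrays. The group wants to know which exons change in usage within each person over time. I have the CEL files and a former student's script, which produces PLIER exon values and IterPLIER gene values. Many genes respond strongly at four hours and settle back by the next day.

An exon's signal carries both its gene's expression and its own usage, and subtracting the gene isolates usage only if both estimates respond equally to expression. The inherited script breaks that condition, since IterPLIER tends to swing further than PLIER. I would see false skipping as genes rise and false inclusion as they fall, resembling a temporary splicing program. Pairing cannot help, because the mismatch occurs within each person. Nor can a tighter significance cutoff.

So I will start from the CEL files and use RMA for both levels. That means two runs of `apt-probeset-summarize -a rma` over all thirty arrays, one with `-s` and the core probesets, the other with `-m` and the core meta-probesets. The values come out as log2 and need no further transformation or offset.

The exon run also gets `-a dabg` with antigenomic background probes. I will count an exon as present at a time point when at least five of the ten samples have p < 0.05. For each comparison with baseline, I will retain uniquely hybridizing exons present at either time, provided their gene has at least half its exons present at both. I may also drop genes below median expression.

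Next I will take exon minus gene for each biopsy and run paired tests against baseline. The mean paired difference is the splicing index, SI = ΔE − ΔG, or exon change minus gene change.

At each later time I need a plot of SI against ΔG, with a correlation close to zero. I will also tally significant skipping and inclusion in rising and falling genes separately. Anything around 30:70 to 70:30 is unremarkable, whereas about 90:10, flipping with direction, sends me back to the summaries.

Passing these checks does not establish that any single call is right, so the shortlist still goes to RT-PCR.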